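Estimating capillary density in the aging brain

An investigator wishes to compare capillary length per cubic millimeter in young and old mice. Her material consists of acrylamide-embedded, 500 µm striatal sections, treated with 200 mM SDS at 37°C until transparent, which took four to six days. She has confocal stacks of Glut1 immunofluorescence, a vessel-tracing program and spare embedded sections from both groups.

A capillary appears in such a stack only if antibody reaches it and finds intact epitopes. Delipidation aids access but probably damages epitopes as well. Labeling is consequently best at one to two days and extends less deeply by three. Tracing the existing stacks risks counting unstained tissue as avascular, and unequal clearing could masquerade as an age effect.

The clearing time must therefore be settled first. Spare sections from three animals per group are cleared for one, two or three days, stained for 18–24 hours and imaged throughout at fixed settings. Each plane is segmented, and its corrected signal is calculated as mean vessel intensity minus mean intensity elsewhere. The preferred duration gives the greatest depth at half-maximal signal while preserving brightness. A dim, flat profile may merely reflect lost binding sites.

Both groups are then processed on that schedule and stained for about three days. Once central labeling is confirmed, traced length is divided by imaged volume. Because findings vary among laboratories, this local check should precede any density comparison.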